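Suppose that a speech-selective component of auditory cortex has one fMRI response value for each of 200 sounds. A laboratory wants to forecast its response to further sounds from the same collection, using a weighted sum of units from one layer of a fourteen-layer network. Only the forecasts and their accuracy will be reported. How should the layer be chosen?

Selecting a winner by one criterion can hide uncertainty about the criterion. In gene-flow testing, similarly, several small sets of species can agree on a verdict that a fuller analysis overturns. The danger arises when different defensible analyses address the same claim. Thus a region's "most brain-like" layer can replicate across listeners under regression, yet change under representational similarity analysis, which counts features that regression ignores.

Here the purpose fixes the criterion. The product is a weighted sum, so held-out prediction measures exactly what is wanted, and no claim of resemblance is at stake. A single component also has no multivoxel pattern for similarity analysis to examine. Fit ridge regression to each layer, choose the layer and penalty in inner cross-validation folds, and report accuracy on the outer folds.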